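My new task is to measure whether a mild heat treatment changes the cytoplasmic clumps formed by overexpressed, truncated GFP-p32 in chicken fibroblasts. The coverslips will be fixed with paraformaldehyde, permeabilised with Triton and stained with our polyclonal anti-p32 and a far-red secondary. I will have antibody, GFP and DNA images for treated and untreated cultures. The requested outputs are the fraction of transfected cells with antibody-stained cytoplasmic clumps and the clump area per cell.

Which pool am I actually counting? I remember that a polyclonal anti-p32 can leave this fusion's nuclear puncta unstained even though GFP shows them plainly, for reasons nobody has established. If I had to declare nuclear puncta free of p32, I would first need to see this antibody, under this protocol, stain fluorescent p32 puncta.

Both requested numbers concern cytoplasmic clumps, however, and the antibody that misses the puncta stains those clumps. Whatever is going on inside the nucleus does not enter either measurement. I can read the signal in the normal way.

1. I will stain treated and untreated coverslips together, including untransfected cells to show the endogenous mitochondrial pattern and a secondary-only sample for background.
2. I will set the exposure so that bright clumps do not saturate, and keep it fixed throughout.
3. I will code the image files so that I score them without knowing the treatment.
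4. I will identify transfected cells by GFP, outline each cell and subtract the nucleus using the DNA channel. What remains is my measurement region.
5. I will define clumps in the antibody channel with one set of intensity and size rules for all samples. Their overlap with GFP will help distinguish them from mitochondria containing endogenous p32.
6. I will divide the number of transfected cells with clumps by the total number of transfected cells scored, and sum the clump area in each cell.
7. I will compare cells with similar overall GFP levels, because expression can affect clumping, and treat independent transfections as the replicates.

The figure will be labelled as cytoplasmic clumps of overexpressed GFP-p32. It needs no additional validation in nuclear puncta, so I will book the microscope and score the antibody channel as planned.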